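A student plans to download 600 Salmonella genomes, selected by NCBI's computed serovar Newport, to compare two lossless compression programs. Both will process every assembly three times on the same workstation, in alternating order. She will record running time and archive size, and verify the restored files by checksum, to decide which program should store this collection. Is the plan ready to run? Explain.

The collection is chosen by a stored prediction that she will not repeat. Such predictions can disagree systematically with a fresh run of the same software. For Salmonella serovars, a few percent may do so, for unknown reasons, so some of her genomes could belong to a related serovar.

To mislead, however, the label must enter the conclusion, either as the population being described or as the answer against which a typing tool is marked. Here it does neither. Both programs receive identical files, and her decision concerns those very files. Renaming thirty genomes would change neither the seconds taken nor the bytes saved.

The plan is ready. She should download by the stored serovar, run the paired comparison, confirm the checksums, and choose on size and speed.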